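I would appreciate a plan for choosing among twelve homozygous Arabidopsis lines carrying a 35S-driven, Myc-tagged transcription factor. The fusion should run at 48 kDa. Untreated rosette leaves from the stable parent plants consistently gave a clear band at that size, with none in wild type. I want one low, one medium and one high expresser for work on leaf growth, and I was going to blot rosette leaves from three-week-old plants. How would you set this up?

Go ahead with rosette leaves. They become a poor choice when a factor is transcribed there but degraded too quickly to detect. That calls for sampling where the native gene is most active and testing living cells with MG132. Your stable parents already give a specific band in untreated leaves, which are also the organ you want to study, so an ordinary screen is appropriate.

1. Grow the twelve lines together with wild type, mixing their positions across the trays so that differences in light and watering do not track genotype.
2. At three weeks, harvest leaves of the same position at the same time of day. Take three independent samples per line and freeze them immediately in liquid nitrogen. Leave the plants to set seed.
3. Grind the frozen tissue, extract it in SDS buffer, heat it and spin out the debris. Measure protein with an assay compatible with your buffer.
4. Load equal amounts, starting at about 20 µg per lane. Put wild type and one shared positive extract on every gel, so that you can compare membranes.
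5. Transfer the proteins, record a total protein stain, and probe with anti-Myc. Capture exposures in which the 48 kDa band is unsaturated, and use a dilution series to confirm that the signal is in the linear range.
6. Divide each band's signal by the total protein in its lane, then express it relative to the shared extract. Pick three lines whose levels are clearly separated and consistent across replicates.
7. Establish that the fusion is active by complementing the mutant or comparing it with an untagged version, since a tag can interfere with function.

Measure leaf growth in each selected line, as abundance alone does not tell you how large the effect will be. Keep seed from the runners-up so that you can confirm any phenotype in an independent insertion.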